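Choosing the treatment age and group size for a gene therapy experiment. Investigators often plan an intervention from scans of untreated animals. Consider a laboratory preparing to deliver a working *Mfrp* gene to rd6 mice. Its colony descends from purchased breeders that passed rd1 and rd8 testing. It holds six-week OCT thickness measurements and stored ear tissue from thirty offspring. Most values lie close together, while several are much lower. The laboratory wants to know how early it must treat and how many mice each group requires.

Both answers depend on whether the pilot animals have the same disease. It is tempting to put the overall mean and standard deviation straight into the design. However, purchased rd6 stock may also contain *Pde6b* rd10, an exon 13 mutation that the exon 7 assay for rd1 does not detect. In homozygotes, the outer nuclear layer is undetectable by six weeks. Including them shortens the apparent treatment window, inflates the variance, and enrolls animals whose second defect *Mfrp* delivery cannot repair.

Begin by genotyping the breeders and pilot mice. Amplify exon 13 and read c.1678C>T by Sanger sequencing. The coding strand shows only C in wild-type animals, both bases in carriers, and only T in homozygotes. Check whether the low measurements belong to the homozygotes. Trimming low values is no substitute, since carrier parents would keep producing about one-quarter homozygous young.

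Next, rebuild the breeding stock from rd6 homozygotes confirmed free of rd1, rd8 and rd10. Valuable carriers can be crossed to noncarriers and their clean offspring selected. Preserve DNA and screen all incoming animals.

Image the new litters at four and six weeks, and remain watchful in later generations. Severe thinning or detachment confined to some pups suggests a further mutation. Unexplained cases warrant whole-genome sequencing of affected and unaffected relatives at around 30-fold coverage, with recessive and dominant filtering and confirmation of coding candidates in other mice.

Finally, follow clean animals to the intended endpoint and choose a treatment age at which ample photoreceptors remain. For two independent groups, 80% power and a two-sided 5% significance level, each group needs approximately n = 16s²/d² mice. Here s is the endpoint standard deviation among clean mice, and d is the smallest worthwhile thickness difference. A standard deviation doubled by mixed genotypes would quadruple the estimate.

Evidence for this contamination is limited to one colony. It does not establish prevalence or show that detachment needs both mutations, so each laboratory must test its own stock.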